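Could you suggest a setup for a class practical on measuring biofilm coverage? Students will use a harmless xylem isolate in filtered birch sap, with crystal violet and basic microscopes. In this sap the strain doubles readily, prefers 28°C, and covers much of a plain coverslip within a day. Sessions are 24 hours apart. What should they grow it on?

You needn't fear that sap will starve it, given how readily it doubles.

Taking an organism away from its natural support does raise another question. Some xylem bacteria attach poorly to bare glass in sap, probably because they depend on the cellulose-rich vessel wall, and a cellulose-based coating can then help. That problem requires a strain that struggles on the substitute. Yours already covers plain glass in this very sap, within the time available.

Use ordinary uncoated coverslips. Inoculate at OD600 0.1 and incubate for 24 hours at 28°C, alongside cell-free blanks. Have students stain with 1% crystal violet for 25 minutes, wash three times, and average the stained fraction of ten fields.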